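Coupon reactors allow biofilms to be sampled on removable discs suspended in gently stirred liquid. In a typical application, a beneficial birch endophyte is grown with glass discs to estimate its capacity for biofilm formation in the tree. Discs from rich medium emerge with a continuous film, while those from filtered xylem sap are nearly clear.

Clear discs may be a false negative, since glass lacks the cellulose of vessel walls. Test the surface before lengthening the run. Immerse discs overnight at 37°C in 20 mg/mL aqueous dopamine-conjugated carboxymethyl cellulose containing 20 µL of 1 M NaOH per mL, and rinse three times. Run treated and untreated discs in both liquids, monitor growth, and compare crystal violet coverage against equivalent sterile discs. A severalfold increase in sap is possible. Supporting evidence is sparse, so each strain and disc material requires its own comparison.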